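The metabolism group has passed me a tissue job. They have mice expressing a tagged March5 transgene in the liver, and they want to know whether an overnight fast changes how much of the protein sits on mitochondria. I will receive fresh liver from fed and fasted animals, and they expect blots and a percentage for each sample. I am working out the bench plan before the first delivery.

The routine approach is to pellet mitochondria and call whatever remains cytosolic, but that assumes proteins stay where they were in life. Tagged March5 can shed substantially into the soluble fraction during preparation, for all its four transmembrane helices. My pellet could understate the mitochondrial amount even with flawless markers. This behavior is known from overexpression in cultured cells, so I must find out whether liver shares it.

My priority is the buffer. Extraction by p97 after the cells rupture is a plausible cause, and blocking proteases would do nothing about it. I will add NMS-873 against p97, with 10 µM as my opening guess. The animals get none, as that could hide a real response to fasting.

From each liver I will fix one piece for imaging and promptly homogenize two others on ice without detergent, one with the inhibitor and one with vehicle. After clearing nuclei and saving input, I will spin at 3,000 × g for a pellet rich in mitochondria. Its supernatant goes on to 100,000 × g for a pellet rich in peroxisomes, and I keep the liquid above that.

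Every lane must represent the same amount of tissue. Besides March5, I need TOM20 to confirm that few mitochondria reach the second pellet, PMP70 to track peroxisomes, which will also be in the first, and LDH to identify cytosol.

For the arithmetic, I will total March5 across the three fractions and compare that with the input. Final liquid over this total tells me the released share. Second pellet over the two pellets together tells me the peroxisome-rich share, which I will list separately.

If the inhibitor shrinks the released share, handling probably contributed to it. Otherwise I will run a dose series and sample a waiting homogenate over time. I cannot promise that the drug works, since its role has not been disentangled from the successive spins. Before attributing any shift to fasting, I want to see it in the fixed tissue.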